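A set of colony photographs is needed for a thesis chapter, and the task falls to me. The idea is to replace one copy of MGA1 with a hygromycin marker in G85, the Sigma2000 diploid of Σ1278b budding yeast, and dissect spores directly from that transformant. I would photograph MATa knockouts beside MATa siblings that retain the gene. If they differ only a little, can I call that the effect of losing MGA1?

I should use the ordinary sibling comparison and describe the result as the effect of deleting MGA1 in this background.

The circumstance that would change my mind is a parent with defective RIM15. In Heitman-lineage Σ1278b haploids, loss of that gene turns the barely visible smoothing of an MGA1 knockout into a stronger defect. The haploid MLY40α carries a premature stop in it, and the diploid MLY61a/α passes the same stop to about half its spores. With those strains, a supposed single knockout can really be a double mutant.

My spores will come straight from G85, which lacks the stop. They cannot inherit it, so I have no reason to sequence RIM15 or arrange an extra cross. That leaves the routine work.

1. I will transform G85, select on 300 mg/L hygromycin B, and confirm by PCR that one MGA1 copy has been replaced.
2. I will sporulate the transformant, dissect tetrads, and use resistance to tell knockouts from controls.
3. I will determine mating types and keep several MATa spores of each kind, as planned. This holds ploidy and mating type constant.
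4. I will spot them at equal spacing on shared plates of yeast extract and peptone agar with 0.5% glucose, so that they experience the same conditions.
5. I will photograph and score them on day six under the same lighting, choosing representative colonies for the chapter.

A small difference would be a perfectly usable answer, and it would give me no reason to hunt for a strain with a more dramatic picture. If I see no difference, the caption will say that none was visible under these conditions. Either way, the photographs will go into the chapter as a single-gene comparison, and I will start the G85 culture for transformation today.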